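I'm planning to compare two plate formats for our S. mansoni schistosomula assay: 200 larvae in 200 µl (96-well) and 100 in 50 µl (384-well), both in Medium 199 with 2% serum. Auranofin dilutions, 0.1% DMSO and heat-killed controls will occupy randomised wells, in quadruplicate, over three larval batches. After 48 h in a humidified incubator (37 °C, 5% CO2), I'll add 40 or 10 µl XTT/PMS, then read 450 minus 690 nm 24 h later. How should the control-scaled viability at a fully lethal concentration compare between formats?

The obvious expectation is about 0% in both, since dead larvae should reduce no more XTT than heat-killed ones. Could the formats pull that apart? The 384-well plate has twice the larval density, a different light path and more proportional evaporation. But the reagent ratio is identical, randomisation spreads the edge effects, and scaling to each plate's own controls cancels differences in background and signal size. Half as much drug per larva might shift the IC50, but that is irrelevant at a concentration that kills everything in both. So the expectation holds: 100 × (treated − heat-killed)/(DMSO − heat-killed) should be near zero in both formats, with a little scatter either side.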